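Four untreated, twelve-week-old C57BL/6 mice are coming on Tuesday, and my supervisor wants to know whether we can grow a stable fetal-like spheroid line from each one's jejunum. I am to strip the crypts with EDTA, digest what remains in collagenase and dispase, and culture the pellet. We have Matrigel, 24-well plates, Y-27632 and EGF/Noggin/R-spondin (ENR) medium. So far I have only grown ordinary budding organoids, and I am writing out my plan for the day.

The step I must change is the first contact with gel. Mixing this pellet into Matrigel, as I do with crypts, might get me only one line from four mice, even with Y-27632. Letting the cells attach on top first should make most or all productive. Spreading may act as an injury signal, although that is unproven.

1. I will set 150–200 µL Matrigel in each well beforehand.
2. I will wash the pellet twice in basal medium with 2 mM EDTA and twice in DPBS with 10% serum, spinning at 300 × g for five minutes.
3. I will spread the cells over each gel in 250 µL liquid ENR and **leave them for one hour at 37°C**.
4. I will gently withdraw the medium, add 100–150 µL Matrigel, and let it set.
5. I will give 500 µL ENR with 10 µM Y-27632 for 48 hours, then basal medium on alternate days.

Clear cysts should appear in about six days and can be passaged into domes. I will count a line only if it keeps growing without mesenchyme or added growth factors.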